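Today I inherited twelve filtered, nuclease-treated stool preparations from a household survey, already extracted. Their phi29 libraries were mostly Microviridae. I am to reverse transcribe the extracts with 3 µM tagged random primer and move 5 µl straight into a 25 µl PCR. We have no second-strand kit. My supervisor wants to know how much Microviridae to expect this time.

Nothing removes the tagged primer before PCR, so up to 3 × 5 / 25 = 0.6 µM comes along. Reverse transcriptase can copy single-stranded phage DNA, and that much primer could supply the second tag without any kit. I will therefore predict a Microviridae share similar to each donor's phi29 value, perhaps higher.

Not every laboratory sees this, so I will check a few matched extracts first. If dominance persists, both methods might share a bias. Testing that requires an independent measurement, such as quantitative PCR of single- and double-stranded phages before amplification.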